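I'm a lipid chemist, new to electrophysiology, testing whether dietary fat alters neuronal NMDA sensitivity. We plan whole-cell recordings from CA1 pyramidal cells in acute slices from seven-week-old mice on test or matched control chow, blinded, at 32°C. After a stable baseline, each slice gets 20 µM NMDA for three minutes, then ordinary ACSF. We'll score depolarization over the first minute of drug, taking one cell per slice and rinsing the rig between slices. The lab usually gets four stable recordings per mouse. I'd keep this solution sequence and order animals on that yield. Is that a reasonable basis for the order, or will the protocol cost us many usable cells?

The first thing I wonder about is toxicity, since NMDA can kill neurons. But 20 µM for three minutes is a modest exposure, commonly used to induce synaptic depression in hippocampal slices that remain viable afterwards. Seven-week-old tissue at 32°C in ordinary magnesium-containing ACSF gives me no special reason to expect rapid damage. Cells may depolarize strongly and fire, and some recordings could deteriorate late in the application or during washout.

Would that cost any data, though? The measurement ends at sixty seconds, with two thirds of the exposure still to come. Swelling, a lost seal or slow recovery after that point cannot undo a response already recorded. Lasting synaptic depression or receptor changes would matter if the slice were used again, but each supplies only one cell. Carryover also looks small, because a chamber of about a millilitre perfused at two or three millilitres per minute exchanges many times during a rinse and slice change.

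That same exchange rate means the drug concentration will be rising through part of the scoring minute. With the same rig and flow for both diets, and blinded recording, this shapes the response equally in the two groups and should not lose cells.

Then there is the working day. Finding a cell, taking a baseline, applying drug and rinsing might take 30 to 45 minutes, so four recordings need around three hours, or somewhat longer with failed attempts. That fits within the useful life of the slices, and a mouse supplies enough hippocampal slices to allow a few failures.

I am fairly confident that this protocol will not cost many usable cells. Keep the solution sequence and order on about four recordings per mouse, with the number of mice set by the animal-level comparison, since diet is assigned to the animal.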